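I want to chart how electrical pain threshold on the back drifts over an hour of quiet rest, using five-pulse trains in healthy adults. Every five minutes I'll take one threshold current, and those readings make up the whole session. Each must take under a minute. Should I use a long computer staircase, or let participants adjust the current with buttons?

Best answer. Letting people pick their own level resembles a known trap in conditioning work. There, a self-set current can prove mostly painful at test despite a lower target and fewer pulses, probably because control and predictability are lost, or because intervening pain sensitizes. But that requires the setting to be reused under different conditions.

Your session contains only the threshold readings, so nothing is carried into an imposed test. Use the buttons, which are faster and suit a drifting threshold. Keep the train and instructions constant, plot each person's current against time, and report it as a self-adjusted threshold, with no downward correction.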